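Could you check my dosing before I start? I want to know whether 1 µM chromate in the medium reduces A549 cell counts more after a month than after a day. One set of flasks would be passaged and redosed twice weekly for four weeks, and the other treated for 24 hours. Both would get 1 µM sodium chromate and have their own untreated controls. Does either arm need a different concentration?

Give both arms 1 µM. An adjustment would be needed if you wanted equal chromium inside the cells at harvest, since A549 cells maintained this way settle at about a third of their one-day level. Your question, though, is about what a fixed concentration in the medium does over time. Whatever happens to cellular chromium along the way is part of that outcome.

Start both arms from the same cell stock and use one chromate stock throughout. Handle each untreated control exactly like its treated partner, including the medium changes. At every passage, record the numbers harvested and reseeded, so that splitting does not hide differences in growth.

At each endpoint, count viable cells by the same method and express the result as a fraction of the matching control. For the long arm, state whether you are reporting the final passage or cumulative growth. Repeat with independently started cultures, and compare the fractions between durations as the effect of 1 µM in the medium. Go ahead with equal dosing as planned.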